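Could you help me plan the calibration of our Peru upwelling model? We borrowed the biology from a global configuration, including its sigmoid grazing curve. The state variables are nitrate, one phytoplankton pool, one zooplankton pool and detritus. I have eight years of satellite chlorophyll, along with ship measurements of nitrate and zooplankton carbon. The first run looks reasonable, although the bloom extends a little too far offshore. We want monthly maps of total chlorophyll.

The same chlorophyll concentration can come from very different communities. This matters when a model resolves competing algal sizes and their grazers, because one low-prey refuge applied throughout can favor tiny cells over diatoms without spoiling the total. Thresholds that increase with grazer volume are then worth using.

Your model has a single phytoplankton pool and a single grazer, so there is no competition among sizes to distort. Keep the sigmoid and calibrate normally.

1. Check temperature, mixed layer depth and nitrate supply, since errors in transport can push a bloom offshore.
2. Sample the output at the places and times with valid satellite coverage, and compare log-transformed chlorophyll.
3. Adjust growth, maximum grazing, half-saturation and mortality within plausible bounds, using six years of data. Include ship nitrate and zooplankton carbon in the fit to limit compensating errors.
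4. Evaluate bloom timing, magnitude and offshore extent in the remaining two years.

If those agree, produce your monthly maps and report the error from the withheld years.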